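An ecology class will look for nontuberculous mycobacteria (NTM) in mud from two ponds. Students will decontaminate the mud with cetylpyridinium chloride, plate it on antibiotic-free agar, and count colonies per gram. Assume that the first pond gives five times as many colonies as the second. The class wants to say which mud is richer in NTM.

**Does the first pond win?**
Not yet. In one chloraminated water system, similar culture of unflushed, highest-count taps yields under a tenth confirmed NTM. Were mud similar, the order could reverse.

**What should students do?**
They should acid-fast stain about 20 random colonies per sample, keeping the count if nearly all stain and a few identify as NTM. Otherwise, they identify at least 10%, chosen randomly, and multiply each count by its own NTM fraction.

**Would a small product mean few NTM?**
No, it omits unrecovered and unrecognized mycobacteria. Report both counts.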